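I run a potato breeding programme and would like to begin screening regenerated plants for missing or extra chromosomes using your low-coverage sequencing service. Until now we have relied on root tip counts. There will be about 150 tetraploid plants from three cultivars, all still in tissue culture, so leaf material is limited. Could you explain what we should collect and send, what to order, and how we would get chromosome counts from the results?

Send two or three young leaves per plant, about 20 to 50 mg, free of agar and callus. Freeze-dry them or ship them on dry ice in 96-well tube racks, and keep each plantlet growing under the same ID. Include three samples of each original cultivar, ideally with confirmed counts of 48.

Order DNA extraction, low-input Illumina libraries and about three million 150 base read pairs per plant, roughly 1x coverage of the haploid genome. Around 10 ng of DNA is usually enough. I would start with the controls and a dozen regenerants, including any known aneuploid.

For counts, reads are mapped to the DM potato reference, counted in 1 Mb bins, normalised to each plant's median and divided by the matching cultivar controls. Four copies gives a ratio of 1.0, three gives 0.75 and five gives 1.25. Adding the copy numbers of all twelve chromosomes gives the total. A step within a chromosome indicates a partial gain or loss, while intermediate values suggest a chimera, so retest plants you keep after potting up.

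Read depth cannot reveal whole-genome doubling, which is common in regenerants, because 96 chromosomes look just like 48. Check your selected plants by flow cytometry or a root tip count before crossing.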